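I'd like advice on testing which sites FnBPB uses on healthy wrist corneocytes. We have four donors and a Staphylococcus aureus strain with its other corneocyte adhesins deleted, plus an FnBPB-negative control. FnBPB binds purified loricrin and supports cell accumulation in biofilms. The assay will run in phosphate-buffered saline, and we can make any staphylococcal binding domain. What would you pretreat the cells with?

Most people would ask about redundant adhesins, but you've already removed them. I'd look at the biofilm role, since it hints that the protein sticks to itself. Proteins with that habit can make poor plugs, because the exposed side of the plug is still adhesive. FnBPB's domain might link your bacteria to the very loricrin it covers, making a real ligand look dispensable.

The linking is a hypothesis and the evidence is limited, but that domain can cause clumping with no drop in adherence, even in saline without added zinc. I'd choose ClfB N2N3, which shares loricrin as a ligand and does reduce adherence.

Split each sample four ways: buffer, ClfB, FnBPB and nonbinding ClfA. Apply the domains at 6 µM for 40 minutes at room temperature, wash, and give the bacteria an hour at 37 °C. On at least ten coded cells per condition, count all bacteria and note what fraction are clumped. Take inhibition by ClfB, with none by ClfA, as support for shared ligands.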